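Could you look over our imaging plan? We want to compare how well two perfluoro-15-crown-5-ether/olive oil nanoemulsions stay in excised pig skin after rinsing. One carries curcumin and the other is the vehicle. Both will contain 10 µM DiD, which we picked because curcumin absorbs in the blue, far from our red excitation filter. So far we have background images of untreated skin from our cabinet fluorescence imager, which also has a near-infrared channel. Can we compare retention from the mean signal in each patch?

Expect the curcumin patches to look dimmer even if retention is identical. Curcumin can lower DiD fluorescence when the two are crowded into the same droplets. Your filter choice avoids absorption by the drug, but a camera records dimmed droplets just as a plate reader does. Try DiR in your near-infrared channel, since it appears essentially unaffected despite being DiD's close homologue.

1. For each dye, prepare curcumin and vehicle emulsions with identical oil, cosolvent and processing.
2. Resuspend them and fill triplicate wells of a black plate, neat and in twofold water dilutions to 1:16. Include blanks.
3. Image each pair at the same exposure and stage height, avoiding saturation.
4. Calculate R = (curcumin − blank)/(vehicle − blank) at every dilution.
5. Use a dye whose R equals 1 within the scatter between independent batches. Failing that, give each formulation its own calibration curve.

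The preference for DiR rests on limited evidence and might not carry over to tissue, so also image equal amounts of both emulsions on unrinsed skin.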